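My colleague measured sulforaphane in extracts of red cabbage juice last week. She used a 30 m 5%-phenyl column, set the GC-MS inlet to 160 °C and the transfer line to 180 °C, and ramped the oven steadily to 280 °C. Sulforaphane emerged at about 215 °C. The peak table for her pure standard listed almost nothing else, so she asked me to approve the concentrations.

I would not approve them yet. Sulforaphane can decompose to 3-butenyl isothiocyanate (3-BITC) during its minutes in a hot column. Product formed along the way arrives as a broad hump just ahead of sulforaphane, which a peak table can omit entirely.

She should display m/z 113 across the standard's whole full-scan run and check any raised baseline for the 3-BITC spectrum. She should then rerun with the oven paused at 150 °C until sulforaphane is completely out, allowing 14 minutes initially, before heating to 280 °C.

Her cool inlet and transfer line buy little. A 225 °C inlet split 20:1 and a 250–290 °C line are suitable.

Once the hump is absent, the standard's 3-BITC area should be under 1% of the combined 3-BITC and sulforaphane areas. She can then recalibrate with an internal standard and repeat the juices. Column loss is poorly quantified and may vary between instruments, so comparing the hump and the analyte-to-internal-standard ratio under both oven programs will show how much hers mattered.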